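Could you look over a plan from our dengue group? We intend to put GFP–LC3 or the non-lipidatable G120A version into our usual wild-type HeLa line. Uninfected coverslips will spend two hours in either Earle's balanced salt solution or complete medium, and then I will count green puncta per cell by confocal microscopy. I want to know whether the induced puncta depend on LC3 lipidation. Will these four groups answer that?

Yes, those four groups will do. The mutant does mislead in HeLa cells infected with dengue, Zika or poliovirus. There it forms very few puncta in wild-type cells, although both reporters form puncta in ATG5 knockouts, which cannot lipidate LC3. Your coverslips are uninfected, however, and the stimulus is ordinary starvation. Knockouts uncover no hidden recruitment under that treatment, so you have no need to add them.

Transfect the two constructs separately and compare cells of similar, modest brightness. Fix the fed and starved coverslips together, image them with the same settings, and apply one spot threshold throughout. For each construct, subtract its mean count in complete medium from its mean count in salt solution, so that any dots already present are not credited to starvation. Repeat the experiment on separate days.

Expect normal GFP–LC3 to gain puncta while G120A stays near its own baseline. If you see that pattern, conclude that the starvation-induced puncta depend on lipidation.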